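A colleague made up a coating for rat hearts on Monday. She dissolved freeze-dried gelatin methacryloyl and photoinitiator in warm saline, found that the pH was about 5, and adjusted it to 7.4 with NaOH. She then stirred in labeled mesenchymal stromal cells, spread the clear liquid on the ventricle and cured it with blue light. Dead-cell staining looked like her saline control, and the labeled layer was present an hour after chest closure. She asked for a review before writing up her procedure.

The pH adjustment deserves a moment's thought, because it causes trouble when the carrier is PuraMatrix. Base drives that peptide to assemble into dense aggregates in the tube, and cell death rises. Breaking them up by sonication restores viability, but the coat then comes off the heart, probably because it needed to finish assembling there.

Her carrier is gelatin methacryloyl, which is crosslinked by light. Raising the pH of the warm solution does not set it, so the network still forms on the ventricle when she switches on the lamp. Neutralizing before adding cells is the correct practice here, and her viability and retention checks can be read at face value.

She should write it up as performed: dissolve the polymer warm and protected from light, adjust to pH 7.4, add the cells at 37 °C, apply and cure. The procedure should record the polymer and initiator concentrations, lamp intensity and exposure time so that others can repeat it. No change to the preparation is needed.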